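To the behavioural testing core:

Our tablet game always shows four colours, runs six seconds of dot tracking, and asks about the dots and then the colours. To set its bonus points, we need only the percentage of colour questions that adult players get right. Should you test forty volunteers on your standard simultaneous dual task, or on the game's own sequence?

Reply:

Your game tucks one task inside another, which can shift the cost onto the outer task, probably because people favour the inner one. Colour recall may well suffer while tracking looks unharmed. If you were testing for mutual interference, we would start both tasks together, probe them together, and only then request one answer.

However, you want recall accuracy in a game that always has this order. Any burden shifted onto memory will fall on your players too, so it belongs in the estimate. We'll use the game's own sequence, unchanged, and send you the percentage correct.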